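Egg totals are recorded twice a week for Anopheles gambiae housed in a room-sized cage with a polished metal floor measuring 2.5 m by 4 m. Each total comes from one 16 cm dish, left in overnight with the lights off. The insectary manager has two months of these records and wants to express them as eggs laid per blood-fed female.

A dish count records only the eggs that females put in the dish. If they lay T eggs and the dish captures a fraction c, the count is D = cT. It therefore measures production only when c approaches one.

Here the dish occupies 0.02 m² of 10 m², or 0.2% of the floor. In darkness females often lay on the surrounding metal, probably mistaking it for water. Thus c falls, and the old records give only lower bounds.

Raising c means making the dish easy to find. Place it beside the resting shelter before dusk, and **keep a dim lamp trained on it until morning**, powered independently of the room timer. Lighting the whole room faintly would not distinguish it.

To estimate c, clean and mark floor patches of total area a, in square metres. If they receive n eggs overnight, floor eggs are F = 10n/a, and c = D/(D + F). Eggs per fed female are then D + F divided by the number fed.

The lamp is supported only by practical experience, so alternate settings, including off, and retain the faintest that gives a high c.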